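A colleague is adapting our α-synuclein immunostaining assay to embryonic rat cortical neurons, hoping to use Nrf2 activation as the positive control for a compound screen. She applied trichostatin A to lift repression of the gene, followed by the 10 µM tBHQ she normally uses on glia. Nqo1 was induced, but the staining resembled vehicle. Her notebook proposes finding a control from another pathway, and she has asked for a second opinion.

Replace the compound before abandoning the pathway. Nqo1 induction is evidence that Nrf2 responded, but it cannot reveal what else tBHQ did. Neurons have weaker antioxidant defences than astrocytes, and in mouse cortical cultures tBHQ becomes harmful at around this concentration. Since oxidative stress encourages aggregation, the drug could be undoing its own benefit, though that link has not been established.

She should find out how much stress each activator costs for a given Nrf2 response. This takes 8-hour exposures to 1, 10 and 50 µM tBHQ and to 5, 50 and 250 nM CDDO-TFEA. Astrocytes, whose Nrf2 is already expressed, supply the activity reading through Srxn1 qPCR. Pure neurons supply the stress reading through Jun qPCR, with viability scored at 24–48 hours. Comparing equally active doses, she should retain one with no Jun response or cell loss.

Expect CDDO-TFEA to win, as it lowers α-synuclein in de-repressed mouse neurons. To qualify it in rat, she should repeat the assay with it, including single-drug wells and Nrf2-deficient neurons, where staining should not fall.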